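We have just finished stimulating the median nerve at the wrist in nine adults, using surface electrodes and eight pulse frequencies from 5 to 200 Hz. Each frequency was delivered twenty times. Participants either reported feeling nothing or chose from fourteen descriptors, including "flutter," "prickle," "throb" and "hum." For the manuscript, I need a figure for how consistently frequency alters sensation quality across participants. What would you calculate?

Convert each participant's answers into distances between frequencies before comparing anyone with anyone else. One person may go from "throb" to "hum" exactly where another goes from "flutter" to "prickle." Correlating descriptors misses that shared transition, even with baselines subtracted, because different words carry it.

Drop the unfelt trials and build each person's 8 × 14 table of proportions. Run a separate principal component analysis on each, centered but unstandardized, retaining 95% of the variance. Take Euclidean distances between the frequencies' scores. Keep the 28 unique distances, leaving out the zero diagonal, which inflates agreement. Correlate these for all 36 participant pairs and report the mean Pearson's r, alongside the descriptor correlation as a measure of shared vocabulary.

Jackknife participants for a confidence interval, and estimate chance by shuffling frequency labels, moving rows and columns together. Plot the matrices too. If one divide between low and high frequencies dominates, recalculate within each group.

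A high value means that people find the same frequencies relatively similar. The method has had little validation, so consider checking it against direct ratings of how different pairs feel.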